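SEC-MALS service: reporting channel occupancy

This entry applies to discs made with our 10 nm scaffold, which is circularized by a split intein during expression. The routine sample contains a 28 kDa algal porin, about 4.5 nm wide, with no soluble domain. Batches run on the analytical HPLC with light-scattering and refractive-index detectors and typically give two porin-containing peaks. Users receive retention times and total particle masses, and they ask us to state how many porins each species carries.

Most operators would first call the faster peak two porins and look to the total mass for confirmation. Neither reading is safe here. An intein-closed belt has a fixed maximum perimeter, so an additional porin replaces lipid. The particle can become more compact while its mass barely changes.

1. Compare the widths. Subtract 2 nm from the disc diameter to get an 8 nm bilayer. Two porins span 9 nm, and a pair that matches or exceeds the bilayer width should give an oval, lipid-poor disc.

2. Calculate the remaining lipids from N = 2(A − nP)/a. Use 50 nm² for the enclosed area A, 16 nm² for the footprint P, and 0.6 nm² for the area per lipid a. The footprint includes the pore because lipid cannot occupy it. For n = 1 and n = 2 copies, N is roughly 115 and 60, and deformation lowers the latter further.

3. Enter the slower peak as "two copies, provisional". The second porin removes nearly half the lipid, about 37 kDa, and contributes only 28 kDa. Do not extend this call to aggregates, roomy or expandable discs, or proteins with large soluble domains, which may follow the normal order.

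4. Disregard retention matches with other scaffolds, since a crowded two-porin disc can coincide with a one-porin disc in a shorter belt.

5. Collect each peak separately and count barrels in its cryo-EM class averages. Direct counting matters because reversed elution has little documentation and its cause is inferred.

6. Quantify both proteins on a gel against their own standards. Each disc has two scaffolds, so doubling the porin-to-scaffold molar ratio gives an independent count.

7. Inspect any reference discs by cryo-EM as well. They can contract below their nominal diameter, and a tight belt may change the porin's conformation.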